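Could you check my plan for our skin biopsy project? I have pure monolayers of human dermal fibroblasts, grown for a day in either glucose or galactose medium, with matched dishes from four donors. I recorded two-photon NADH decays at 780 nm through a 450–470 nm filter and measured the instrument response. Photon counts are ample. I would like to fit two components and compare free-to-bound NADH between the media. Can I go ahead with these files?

Yes, you can. That assignment becomes doubtful in keratin-rich cells such as keratinocytes, where keratin's blue emission, with a lifetime near 1.5 ns, gets counted as bound NADH, especially with excitation at about 780 nm or longer. Your cultures are dermal fibroblasts, which build their intermediate filaments from vimentin. You have no reason to reimage or add keratin controls.

1. Outline the cytoplasm of each cell, using the same threshold and binning for both media.
2. Fit a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with your measured response, and inspect the residuals.
3. Read the fast component as free NADH and the slow component as protein-bound NADH, as you intended.
4. Calculate a₁/a₂ and the mean lifetime, (a₁τ₁ + a₂τ₂)/(a₁ + a₂), for every cell.
5. Summarize each dish and compare glucose with galactose within donors, treating the donor as the replicate.

A lower ratio in galactose would be consistent with greater reliance on respiration. The ordinary qualifications apply, since NADPH contributes to the same signal and lifetimes do not directly measure metabolic flux.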